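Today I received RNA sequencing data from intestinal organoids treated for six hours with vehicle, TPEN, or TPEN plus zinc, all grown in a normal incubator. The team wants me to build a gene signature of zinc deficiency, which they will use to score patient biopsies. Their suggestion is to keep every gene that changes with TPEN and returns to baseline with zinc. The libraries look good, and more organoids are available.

I should get a copper-depletion comparison before labeling any genes, using vehicle, TPEN, PSP-2, and PSP-2 preloaded with equimolar Cu(I) in one batch. Otherwise my score might report copper shortage as zinc deficiency.

The proposed filter would let copper-responsive genes straight through. TPEN can extract firmly bound Cu(I) when oxygen is there to trap it as Cu(II). Zinc sits on TPEN, comes off slowly and blocks that extraction, so both metals' genes would return to baseline. The oxygen effect is established in buffer and may be weaker in hypoxic organoid interiors, which is a reason to measure what happens here.

First, I'll request a six-hour viability pilot for both chelators and the copper complex. Around 10 µM PSP-2 should roughly halve fibroblast copper in five hours, but organoids need their own dose. It has to be a permeant, Cu(I)-selective reagent like this, since bathocuproine disulfonate wouldn't get inside.

Second, we'll sequence the four conditions together. Spare capacity can go to additional doses or zinc-loaded TPEN, though the latter only identifies changes that require unoccupied chelator.

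Third, I'll ask for inductively coupled plasma mass spectrometry on matched organoids, covering copper, zinc, manganese and iron. I can't call a gene insensitive to copper depletion unless PSP-2 actually depleted copper.

Fourth, I'll sort the TPEN-responsive genes. Those that move the same way with PSP-2, but not with its loaded form, implicate copper and come out of the signature, even though zinc might affect them too. Those that respond to loaded chelators also come out, as likely off-target responses. Those that respond only to free TPEN stay as candidates.

Finally, the survivors could still reflect manganese or iron loss, so I'll want them checked by manipulating a zinc transporter, with zinc imaging to confirm the change. Only then will I start testing the score on biopsies.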